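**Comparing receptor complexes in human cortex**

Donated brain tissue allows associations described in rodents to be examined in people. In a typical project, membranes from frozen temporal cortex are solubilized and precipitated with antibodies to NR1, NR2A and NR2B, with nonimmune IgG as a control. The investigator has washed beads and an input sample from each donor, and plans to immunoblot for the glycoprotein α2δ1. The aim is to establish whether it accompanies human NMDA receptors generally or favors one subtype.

The most consequential decision is to probe every precipitate at separate epitopes. Partners may carry differently modified pools of α2δ1, and an internal antibody may recognize only some. A shared association can then appear exclusive to NR2A, despite a strong input band and clean controls.

1. Select an α2 N-terminal antibody as the principal probe and a δ1 antibody to corroborate it. An internal antibody is supplementary.
2. Distribute each reduced eluate across replicate gradient gels, including input and IgG lanes on each. Transfer to 0.2 µm PVDF to retain both α2 (140–150 kDa) and δ1 (about 17 kDa without sugars).
3. Apply one primary antibody per membrane, with secondaries that avoid comigrating IgG chains. Image full lanes, and list bands near 75 kDa separately as possible degradation products.
4. Accept an association when both principal and corroborating signals reproducibly exceed IgG. Report none detectable only if the bait was well captured and all probes are negative. Question any NR2 positive accompanied by an NR1 negative, because assembled receptors contain NR1.
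5. Calculate the ratio of internal to N-terminal signal from unsaturated images. Differences that persist after reloading to equal N-terminal signals suggest unequal recognition.

To examine the role of sugars, heat a reserved portion of beads at 100°C for 10 minutes in phosphate buffer, pH 7.7, containing 0.5% SDS and 1% β-mercaptoethanol. Cool, add octylthioglucoside to 0.65%, and incubate with and without PNGase F for 18 hours at 37°C. Blot with both α2 antibodies. A shift to about 100 kDa demonstrates glycosylation, whereas only the return of a missing signal supports masking.

Evidence for this antibody discrepancy is narrow, and its attribution to sugars is hypothetical. The parallel blots reveal whether it occurs in the tissue at hand, and digestion is no substitute for them.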